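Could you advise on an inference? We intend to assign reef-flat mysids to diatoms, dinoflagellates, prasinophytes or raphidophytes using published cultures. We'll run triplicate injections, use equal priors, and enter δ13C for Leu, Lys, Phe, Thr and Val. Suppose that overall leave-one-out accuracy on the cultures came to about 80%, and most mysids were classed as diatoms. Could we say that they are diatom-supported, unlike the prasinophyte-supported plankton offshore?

You would be using an average over four classes to vouch for one distinction, in a model with fewer inputs than the original. Errors caused by a missing input need not spread evenly. They can pile up in the one pair that relied on it, while the easy classes keep the average high. With four equally sized classes, two perfect ones and two decided by a coin toss still give 75%.

Your 80% could therefore coexist with almost no ability to tell diatoms from prasinophytes. You would overstate your certainty, and might call the mysids different from offshore plankton when they are not.

There is a specific reason to expect this, which is that you aren't entering isoleucine. Cultured diatoms and prasinophytes overlap on your five acids, whereas a five-acid panel lacking lysine still resolves every group. Only one library underlies that finding, so test it on your training set. Centre and fit the cultures with all six acids, then recentre and refit with yours, and count how often each of those two groups is mistaken for the other in cross-validation. If the swaps are frequent, the most you can say is that the mysids resemble "diatoms or prasinophytes". For the comparison with offshore feeding, add Ile to the mysid measurements.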